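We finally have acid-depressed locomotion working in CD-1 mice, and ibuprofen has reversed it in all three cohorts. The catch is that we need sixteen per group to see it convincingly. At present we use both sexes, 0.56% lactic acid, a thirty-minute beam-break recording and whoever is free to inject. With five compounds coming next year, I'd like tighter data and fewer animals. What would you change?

I'd start with one trained injector, since misplaced intraperitoneal injections produce apparent nonresponders that inflate variance.

1. Standardize fresh acid at 10 mL/kg, injection site, test time and an hour of room acclimation.
2. Reanalyze existing recordings in five-minute bins, then fix the most sensitive window for future studies. Late habituation in controls can dilute the effect.
3. Record a baseline several days beforehand and use it as a covariate, with sex and cohort in the model.
4. If depression remains weak, pilot 0.56% against 0.75%, with ethical approval, keeping the lowest concentration giving reliable, ibuprofen-reversible depression.

Recalculate power afterward, allowing for compounds weaker than ibuprofen. Even if you still need sixteen, testing compounds concurrently with shared vehicle and ibuprofen groups saves animals. Keep compound-alone controls to catch stimulation or sedation.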